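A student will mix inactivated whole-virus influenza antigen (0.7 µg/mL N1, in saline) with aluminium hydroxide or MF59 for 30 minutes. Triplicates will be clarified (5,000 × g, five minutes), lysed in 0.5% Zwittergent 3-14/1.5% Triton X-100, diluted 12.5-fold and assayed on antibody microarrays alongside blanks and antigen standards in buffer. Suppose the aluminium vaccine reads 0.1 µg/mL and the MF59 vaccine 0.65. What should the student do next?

Let's follow where the antigen goes. We start with 0.7 µg/mL N1, while aluminium hydroxide is typically present at roughly a milligram per millilitre, ample capacity even for the whole virus. Its positive surface can adsorb virions within minutes in saline. We then spin before lysing. Free virions move only about a millimetre in that spin, but micrometre-sized aluminium aggregates pellet with everything attached. MF59 droplets neither pellet nor bind much virus.

Could assay interference explain the gap instead? It would need to suppress the signal sevenfold after most aluminium has been removed and the remainder diluted 12.5-fold, which is unlikely. MF59's 93% recovery leaves little interference to explain there.

We should read the 0.1 µg/mL as unbound antigen, with roughly 85% probably discarded in the pellet. It is no evidence that aluminium destroyed the neuraminidase.

Next, the student should repeat the preparation, keep both fractions, and desorb the pellet with phosphate or citrate plus the lysis detergents before clarifying. Detergent alone may not release it. Adjuvant-free antigen and standards should receive the same treatment, and spiked supernatant will check interference. Recovering about 0.6 µg/mL from the pellet, referred to the original volume, would close the balance.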